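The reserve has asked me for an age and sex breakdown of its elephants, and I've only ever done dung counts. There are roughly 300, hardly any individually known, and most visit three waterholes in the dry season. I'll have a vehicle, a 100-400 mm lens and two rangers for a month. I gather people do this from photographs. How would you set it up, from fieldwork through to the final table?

I'd build a photo identification catalogue at the waterholes and assign broad age classes, so that frequent visitors count only once.

1. Spend two days practising with the rangers, using the ElephantVoices identification resources and known-age Amboseli photographs.
2. Rotate between waterholes for about three weeks, parking downwind and staying until dusk. One ranger records while the other keeps watch.
3. Log each group's time, size and frame numbers. In short bursts at about 1/1000 s, photograph both ears, tusks and a side view of each animal, plus calves beside their mothers.
4. Match animals nightly by ear notches, veins and tusks.
5. Sex them by genitals, breasts and head shape, leaving doubtful calves unsexed.
6. Assign ages of 0-4, 5-9, 10-19, 20-34 and 35+ years from height relative to adult females, build and tusks. Judge tusks from the frame where they lie squarest to the camera, since angled ones look shorter and can suggest a younger animal. Have a second person score 50 independently, and merge classes you disagree on.
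7. Use the last week to fill gaps, checking that new identifications are levelling off.
8. Tabulate females, males and unknowns by age class, with counts and percentages. Estimate coverage from resightings, separately for bulls and families.

If many drink only at night, add trail cameras to see which groups you're missing. For finer ages in youngsters, a laser rangefinder and calibrated focal length give shoulder heights to compare with published growth curves.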